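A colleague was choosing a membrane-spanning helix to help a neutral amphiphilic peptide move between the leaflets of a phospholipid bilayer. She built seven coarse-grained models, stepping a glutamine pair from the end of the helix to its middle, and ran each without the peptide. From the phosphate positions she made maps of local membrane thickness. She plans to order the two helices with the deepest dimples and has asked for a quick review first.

The glutamines sit at a different depth in each design, and that makes thickness an unreliable guide. Polar residues partway into a leaflet draw water and headgroups inward, which shows on a map. Near the midplane, they deplete lipid tails in the core without admitting water. This depletion also eases crossing, and the barrier generally keeps falling as the residues approach the center. Her best helix could therefore have an unremarkable dimple.

She should redo the ranking as follows.

1. Run every design and a fully hydrophobic reference, such as polyleucine, for at least a microsecond in identical bilayers. Discard any design that stops spanning the membrane.
2. Measure what the maps miss. Let T be the mean number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the membrane center vertically.
3. Let W be the mean number of water beads within 2.5 nm laterally and 2.0 nm of the center vertically. Inspect each leaflet separately for off-center pairs.
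4. Plot T(reference) − T(design) and W(design) − W(reference) against glutamine depth. Include replica errors, since counts may differ by only a few percent.
5. Rank by tail loss, using water to separate close candidates. Never drop a central design for being dry, and favor deeper residues when differences are unresolved.

Before ordering, she should calculate crossing free energies for the finalists and the wettest design. Results are mixed across laboratories, and this ranking is an inference that may not hold in her system. Because she has a single peptide, its transmembrane free energy relative to its adsorbed state offers a cheaper check.

The support comes from a modified Martini 2 model with fixed helices and a symmetric bilayer, so other setups need their cutoffs rechecked. She should not assume the order carries over to charged, nonhelical, or pore-forming peptides.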